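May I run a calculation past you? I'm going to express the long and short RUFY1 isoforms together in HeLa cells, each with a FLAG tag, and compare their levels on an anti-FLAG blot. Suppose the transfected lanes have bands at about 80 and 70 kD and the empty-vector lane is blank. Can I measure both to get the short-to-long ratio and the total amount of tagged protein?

Yes, use both bands. The misleading 70 kD band in HeLa arises when lysates are probed with the RUFY1 antibody sc-398740, which gives non-specific signal there even after knockdown. You are detecting FLAG, and with a blank empty-vector lane, both bands come from your constructs. Box them separately and subtract local background. Divide the 70 kD signal by the 80 kD signal for the short-to-long ratio, then divide their sum by your loading control and report it as total FLAG-tagged RUFY1.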